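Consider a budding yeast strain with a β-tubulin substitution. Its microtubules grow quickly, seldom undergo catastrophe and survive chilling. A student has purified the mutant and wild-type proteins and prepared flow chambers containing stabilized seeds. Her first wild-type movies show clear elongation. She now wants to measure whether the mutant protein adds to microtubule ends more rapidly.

The natural experiment is to load both proteins at the same concentration. However, seeded growth is measurable only within a window. With too little tubulin, seeds do not extend, and with too much, tubulin assembles or aggregates in solution. This strain's phenotype suggests a protein that favors assembly, so its whole window may lie at concentrations where wild type cannot grow.

First, confirm the wild-type window. For yeast tubulin, try 0.5, 0.7 and 0.9 µM, adjusting for the preparation and buffer. Expect little growth below 0.5 µM.

Next comes the decisive step: dilute the pure mutant from that window to well below it, for example through 0.9, 0.7, 0.5, 0.3, 0.2, 0.15 and 0.1 µM. Usable concentrations may be around threefold lower than usual. Wherever growth is measurable, collect rates at several concentrations.

Only if no concentration works should you blend mutant and wild type 1:1. Pair each blend with pure wild type at the same total. The three totals above require 0.25, 0.35 and 0.45 µM of each protein. Also run wild type alone at 0.45 µM. If it fails to grow while the blends grow, the mutant is contributing. Support for blending is limited to one yeast mutant, so this check matters. Should the blend also fail, a smaller mutant fraction is reasonable but untested. Bare seeds prove neither inactivity nor excessive assembly, and pelleting a warmed reaction can help reveal polymer or aggregates.

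Use the remaining chambers for independent repeats. Fit each series to v = kC − b, where v is growth rate and C is total concentration. Compare rates at matched totals where possible. If the windows do not overlap, compare the slopes k, since twice the slope means twice the apparent on-rate. The apparent critical concentration, b/k, is a long extrapolation and should not guide loading. Report blend rates as properties of the blend, because the effect need not scale linearly with mutant fraction.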